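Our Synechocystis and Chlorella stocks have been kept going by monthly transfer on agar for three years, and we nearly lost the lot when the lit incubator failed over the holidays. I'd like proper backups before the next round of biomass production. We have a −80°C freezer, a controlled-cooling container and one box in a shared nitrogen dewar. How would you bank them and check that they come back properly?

I'd freeze both in DMSO, with master stocks in nitrogen and working stocks at −80°C. Synechocystis keeps for years at −80°C, but Chlorella can lose viability there, so give it priority in the dewar.

1. Check the cultures by microscopy and on LB or R2A plates kept in the dark for a week. Restreak if contaminated, and confirm any mutant genotypes by PCR.
2. Grow a sweep of colonies to mid or late log phase in your usual liquid medium. Pellet at about 2,000 g for 10 minutes and resuspend in a tenth of the volume.
3. Add an equal volume of medium containing double-strength DMSO, to give a final 8% for Synechocystis and 5% for Chlorella. Fill ten 1 mL cryovials per strain and allow 10 minutes in dim light.
4. Cool them in your container at −80°C for at least four hours, then move half to the dewar on dry ice, preferably into the vapour phase.
5. After a week, thaw one vial from each store in a 30 to 35°C bath until just melted. Dilute tenfold, spin gently and resuspend in fresh medium.
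6. Keep them dark overnight, then in dim light for two or three days before returning to normal, because freshly thawed cells bleach easily. Expect growth within one to two weeks.
7. Plate serial dilutions before freezing and after thawing. I'd accept a bank with over 10% survival, no contamination, and normal pigmentation and growth rate after one subculture.

If recovery is poor, try 5% methanol for either organism, or 15% glycerol for Synechocystis. Keep the agar lines going until the bank passes, with duplicate slants in dim light in another room.

Start each production run from a fresh vial and retest the bank annually. Three years of transfers may have caused drift, especially in Synechocystis, so reorder from a culture collection if you need the original reference strain.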